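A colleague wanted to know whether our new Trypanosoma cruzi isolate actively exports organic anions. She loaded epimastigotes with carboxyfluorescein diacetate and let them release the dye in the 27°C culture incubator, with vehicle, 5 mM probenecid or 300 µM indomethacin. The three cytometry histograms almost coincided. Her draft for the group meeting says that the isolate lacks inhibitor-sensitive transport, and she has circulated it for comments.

The conclusion is premature, chiefly because everything was done at 27°C. That temperature suits growth, but even adequate doses of these drugs may move under a fifth of cells into the bright gate, compared with around half at 37°C. Cool controls probably export too slowly to separate from inhibited cells. How far this holds across isolates is uncertain, so she should repeat at 37°C with 27°C alongside.

Both doses were also low. She should titrate around 7.5 mM probenecid and 600 µM indomethacin, and add a 200 µM MK-571 condition.

Each million cells needs 30 minutes with 5 µM dye in RPMI, a spin, and 30 minutes in prewarmed medium without dye. Temperature and inhibitor must stay the same through both incubations. She should then wash into cold PBS and report the percentage above the matched control's 95th percentile, minus the control's own percentage.

An aliquot iced after loading will expose uptake differences, and viability staining of all 37°C treatments will expose damage. Until then, the draft should call transport unresolved.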